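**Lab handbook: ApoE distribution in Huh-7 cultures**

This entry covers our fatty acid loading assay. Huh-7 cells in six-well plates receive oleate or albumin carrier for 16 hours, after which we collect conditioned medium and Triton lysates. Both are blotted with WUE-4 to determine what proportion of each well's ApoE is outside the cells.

Direct densitometry is customary, but WUE-4 under-detects sialylated ApoE even after SDS-PAGE, so the secreted proportion can read low.

1. Split all media and lysates equally, because sialylation can vary with compartment and treatment.
2. Give one aliquot broad-specificity neuraminidase and the other buffer for one hour at 37°C, so their difference reveals the bias.
3. Blot pairs together, checking that upper bands collapse and extra enzyme adds nothing, because partial digestion leaves ApoE undercounted.
4. Calculate medium / (medium + lysate) from unsaturated digested signals, scaled per well because loaded fractions differ.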